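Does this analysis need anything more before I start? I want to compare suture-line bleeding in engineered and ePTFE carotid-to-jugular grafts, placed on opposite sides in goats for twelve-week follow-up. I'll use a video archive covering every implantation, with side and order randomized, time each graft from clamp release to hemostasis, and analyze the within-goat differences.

Best answer: Using both veins that drain the head raises the question of selective loss. When neither side is left to compensate, animals with the worst narrowing may drop out. In goats, either material can stenose the jugular, and bilateral stenosis can cause brain edema within about four weeks. Results vary by lab, but anyone planning new survival surgery should favor one graft and check both veins.

To bias a result, though, that process must change the measurement or determine who gets measured. Your outcome is complete minutes after the clamps come off, and you have every operation on video. A goat lost a month later contributes just as fully as one that finished.

Go ahead with all the recordings and run the paired analysis as planned.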